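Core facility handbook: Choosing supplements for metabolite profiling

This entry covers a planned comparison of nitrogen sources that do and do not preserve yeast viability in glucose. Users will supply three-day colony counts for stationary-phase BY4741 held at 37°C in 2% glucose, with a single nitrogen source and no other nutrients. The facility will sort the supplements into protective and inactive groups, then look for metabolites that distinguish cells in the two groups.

1. Require counts at 10 mM glucose (1.8 g/L) alongside those at 2% before assigning groups. Unsupplemented cells die similarly at both, but 110 mM proline or urea gives roughly three to four logs of protection at 10 mM while scoring negative at 2%. Sorting on 2% alone puts strong rescuers in the inactive group and distorts every later comparison.

2. Standardize the cells, so that the doses are comparable. Grow them for 48 hours in YPD at 30°C, wash twice, and resuspend to OD600 1.3 in unbuffered 2% sorbitol with the appropriate glucose.

3. Try supplements at 1, 10 and 110 mM to cover a broad range. Use 1, 5 and 10 mM for arginine, which inhibits growth from 10 mM.

4. Include unsupplemented tubes at each dose as references, and glucose-free tubes to reveal toxicity. Retain compounds that are harmful alone, since urea is harmful alone and still rescues. Do not take success with glutamate as validation of the negatives, because it works at either dose.

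5. Plate before and after 72 hours of shaking at 37°C. Compute S = final CFU / initial CFU and protection = log10(S_supplemented / S_unsupplemented), matching glucose doses to isolate the supplement's effect.

6. Measure the glucose left in the 10 mM supernatants, to exclude survival due to sugar depletion.

7. Put confidence intervals on protection and on its difference between doses. Repeat imprecise measurements, since lack of significance does not establish inactivity.

8. Collect profiling samples at the glucose concentration used to score them, and analyse the concentrations separately. Cells may die by different routes at the two doses.

9. Keep supplements that protect at both doses apart from those that protect at just one. Admit a supplement to the inactive group only when its intervals exclude meaningful rescue at both.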